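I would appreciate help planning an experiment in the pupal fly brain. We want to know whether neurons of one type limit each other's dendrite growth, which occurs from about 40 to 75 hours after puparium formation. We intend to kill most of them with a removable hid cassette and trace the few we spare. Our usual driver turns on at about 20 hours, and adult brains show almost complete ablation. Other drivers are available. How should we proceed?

First find out how much of the population is gone between 40 and 75 hours. Hid has to accumulate, the cells have to die, and their remains have to be cleared. Until then, they may still supply contact cues. With your driver, provisionally expect half the membrane signal to remain at around 70 hours, however clean the adults look.

1. Compare your driver with at least one that starts a day and a half or more before growth, which here means near puparium formation. Drivers that match in adults can differ greatly in pupae.

2. Time the heat shock that removes the cassette after the cells emerge but before the driver activates. Allow extra animals, since earlier drivers may yield fewer isolated survivors.

3. Coexpress membrane GFP with hid. Image ablated brains and controls without hid at 40, 58 and 75 hours, and in adults.

4. At the same region and depth, calculate R = mean GFP / mean neuropil counterstain for each brain. Loss is 1 − mean R(ablated) / mean R(control). Use controls of the same stage, because scaling to adults mixes ablation with developmental changes in expression.

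5. Select the driver that leaves the least material during growth. This decision matters most. Confirm that neuropil layers and input targeting are preserved, since very early killing can prevent a neuropil from forming.

6. Compare spared dendrites between drivers. A stronger effect with earlier removal suggests that lingering neighbors masked it, although drivers can differ in strength as well as onset. An unchanged feature supports independence only for the period when neighbors were largely absent.

The expected lag comes from limited evidence in one cell type, so trust your own time course over it. GFP also counts both living cells and debris. Add soma counts or caspase staining if you need to distinguish slow death from slow clearance.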